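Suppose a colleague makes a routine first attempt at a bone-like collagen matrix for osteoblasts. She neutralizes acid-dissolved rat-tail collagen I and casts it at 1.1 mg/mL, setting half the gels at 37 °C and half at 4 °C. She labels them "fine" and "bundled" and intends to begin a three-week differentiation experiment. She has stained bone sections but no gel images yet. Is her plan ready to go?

The plan is not ready, because nothing yet shows that the cold gels contain bone-sized bundles. Her warm gels will be a fine mesh. For bundles, the first thing to try is crowding with 8 kDa polyethylene glycol (PEG), which can produce them in dilute collagen like hers. Cold gelation may not give the same structures, but the evidence is limited, so her cold gels belong in a short cell-free pilot.

1. She should use 8 kDa PEG specifically. At the same fractional volume occupancy, larger PEG gives smaller fibers.
2. She should dissolve it in PBS at about 400 mg/mL, which gives 100% occupancy after mixing if its hydrodynamic radius is 2.5 nm. Since that radius is assumed, she should also prepare a half-strength stock for 50%, with plain PBS for 0%.
3. She should dilute collagen, at 4.5 mg/mL in 0.4% acetic acid, to 2.25 mg/mL with 2× MEM and bring it to pH 7.5 with NaOH.
4. She should mix it 1:1 with each solution, cast triplicates, gel for one hour at 37 °C and wash twice with PBS. Her cold gels need identical washes.
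5. She should image every gel by confocal reflectance and apply the same ridge-detection analysis to those images and to Picrosirius red-stained bone.
6. She should measure stiffness and then check osteoblast viability. Bundled gels can be around five times stiffer than fine ones, so a change in differentiation cannot be credited to architecture alone.

For a low-crowding control, she can use 400 Da PEG at matched osmotic pressure, although embedded cells would still experience osmotic stress.

If imaging shows that her cold gels already have the required dimensions, she can keep them. If PEG gives clumps or a finer mesh, she should adjust its concentration or change methods. If it gives even bundles nearer to bone and passes the checks, she should adopt it.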